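A process that has been crippled can still go a long way if its products multiply. Take a Toxoplasma strain that needs added uracil to grow in a dish. You'd call it non-replicating, yet it can expand slowly in immunodeficient mice and kill them, without reverting. Traces of uracil in the animal probably keep it going.

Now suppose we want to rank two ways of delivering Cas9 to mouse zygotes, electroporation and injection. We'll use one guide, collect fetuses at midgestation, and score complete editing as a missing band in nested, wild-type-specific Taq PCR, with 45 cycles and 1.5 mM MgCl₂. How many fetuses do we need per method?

Before calculating, notice that we too are counting "copies badly" as "never copies", when repeated doubling can erase the distinction. Our struggling parasite is a primer mismatched to a small indel, and our permissive host is the buffer. Both editing rates could come out low, unequally so if the methods yield different indels. More fetuses won't remove that bias.

Taq can amplify small indels at this magnesium concentration, so calibrate first on wild type and known one-base mutants. Try hotter annealing, but since experience with that is mixed, also titrate MgCl₂ between 0.75 and 1.5 mM. A narrow window around 0.8–1.0 mM can keep mutants blank even through 45 cycles. Confirm that wild type amplifies in three repeats, score a pilot under those conditions, and calculate your sample size from that.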